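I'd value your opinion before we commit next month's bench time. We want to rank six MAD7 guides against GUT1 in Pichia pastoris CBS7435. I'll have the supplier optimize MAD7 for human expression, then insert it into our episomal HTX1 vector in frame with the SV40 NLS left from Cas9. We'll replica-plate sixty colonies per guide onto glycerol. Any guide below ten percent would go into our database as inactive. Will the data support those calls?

No, because that construct could make all six look inactive. In this yeast and vector, human-codon MAD7 with SV40 yields few or no GUT1 mutants even with a good guide. The same gene does far better with the NLS from the host's Set7 protein.

Change your order so that Set7's NLS replaces SV40 at the C-terminus, and use Inscripta's E. coli guide scaffold. Don't let the supplier choose the codons. Human optimizations give anything from roughly 20% to 90% editing with Set7, so request an exact copy of one known to work well with that tag. Failing that, compare several.

Before ranking anything, transform 100 ng each of Set7 and SV40 versions in parallel, with a proven GUT1 guide at a TTTN PAM. Check about 40 random colonies apiece for weak growth on 1% glycerol minimal plates and normal growth on YPD. Should both do badly, look at the coding sequence, scaffold and guide expression. Once a construct edits well, rank your six guides in it, with the proven guide as a positive control.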